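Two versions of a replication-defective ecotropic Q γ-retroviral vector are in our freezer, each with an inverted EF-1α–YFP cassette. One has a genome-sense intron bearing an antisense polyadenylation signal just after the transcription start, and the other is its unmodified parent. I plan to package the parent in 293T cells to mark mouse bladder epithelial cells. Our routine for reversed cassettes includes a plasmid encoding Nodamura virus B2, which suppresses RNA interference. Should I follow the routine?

Best answer: Yes, because you are packaging the parent. The other tube is the one that calls for a different recipe. Its added intron is designed to halt the transcript running against the genome, and supplying B2 as well drives titer down when that version of Q is made in 293T cells.

The parent lacks that element, so the penalty does not apply. B2 improves the yield of ordinary inverted cassettes in Q, although the gain is modest. Follow your routine, with the B2 plasmid in it.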